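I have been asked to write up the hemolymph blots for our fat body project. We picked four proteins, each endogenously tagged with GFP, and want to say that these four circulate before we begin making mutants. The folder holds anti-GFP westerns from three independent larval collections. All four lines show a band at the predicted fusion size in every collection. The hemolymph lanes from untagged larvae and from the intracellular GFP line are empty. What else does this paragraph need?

These blots can overlook many real circulating proteins, which matters when I interpret empty candidate lanes or grade a list by its confirmation rate. In that case I would need similarly tagged, known circulating proteins to measure the miss rate.

Here, though, all four appeared, and our claim covers only those four. There are no misses to explain, so a sensitivity estimate would change nothing. The bands repeat, their sizes fit, and the controls address background and leakage. I will show the blots with their controls and write that they support circulation of each protein.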